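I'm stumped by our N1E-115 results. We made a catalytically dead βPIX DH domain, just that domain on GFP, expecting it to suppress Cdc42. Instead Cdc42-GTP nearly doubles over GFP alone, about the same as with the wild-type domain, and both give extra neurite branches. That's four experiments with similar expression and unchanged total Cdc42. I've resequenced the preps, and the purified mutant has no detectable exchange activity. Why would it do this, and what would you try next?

My best bet is that both fragments free endogenous GEFs from myosin II. Active myosin II can bind and inhibit Dbl-family GEFs through their DH domains, so even a dead domain can displace them. The evidence for this is mixed, so check it in your cells. In order, I'd consider:

- The fragment competes for myosin. Immunoprecipitate endogenous βPIX with an antibody outside the DH region and blot for myosin IIB. Both fragments should reduce myosin per unit βPIX relative to GFP. Active Cdc42 can itself separate them, so check that this persists with dominant negative PAK1. Blebbistatin (50 µM, 30 to 60 minutes) should mimic the Cdc42 rise.
- It relieves a GEF's autoinhibition or soaks up another inhibitor. Compare GFP pulldowns by mass spectrometry to find the partner.
- It binds Cdc42 and shields it from GAPs or RhoGDI. Add a mutation that disrupts GTPase binding, verified in vitro, which should remove the effect.
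- It lowers RhoA signalling, which readily promotes neurites in these cells and could raise Cdc42 indirectly. Check RhoA-GTP and phospho-myosin light chain.

Alongside the immunoprecipitation, run GFP, wild type and mutant, each with control or βPIX siRNA (targeting outside the DH region) for 48 to 72 hours, expressing the fragments for the last 24. Keep serum identical and measure Rac1-GTP too. Several GEFs may be released, so one knockdown may not suffice. If both responses disappear, rescue with siRNA-resistant full-length βPIX. Restoration by active but not dead protein would show that endogenous βPIX supplies the exchange activity.

If you simply need Cdc42 suppressed, use knockdown or Cdc42 T17N, remembering that T17N traps several GEFs. Either will also test whether the extra branches depend on Cdc42.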